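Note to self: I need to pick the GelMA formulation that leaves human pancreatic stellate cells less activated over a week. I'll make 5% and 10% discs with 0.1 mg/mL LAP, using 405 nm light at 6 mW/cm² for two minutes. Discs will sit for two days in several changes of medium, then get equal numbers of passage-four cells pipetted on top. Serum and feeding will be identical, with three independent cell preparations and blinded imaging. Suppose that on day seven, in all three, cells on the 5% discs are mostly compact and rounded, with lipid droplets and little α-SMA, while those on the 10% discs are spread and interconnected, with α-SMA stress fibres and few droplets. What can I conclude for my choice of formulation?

The cells on 5% discs show little α-SMA, retained lipid droplets and a compact shape, and this repeats in three preparations under blinded imaging. I need to consider whether the two sets of discs could produce that contrast without a real difference in activation.

The cure is light, with only 0.01% LAP and 0.72 J/cm², so the 5% gel may be weakly crosslinked and lose some material. However, the discs have lasted through two days of soaking and a week of culture. Had they dissolved and left cells on plastic, I would expect spreading and stress fibres, which is the opposite of what appears.

Residual initiator and soluble gelatin should largely leave during the medium changes. The cells arrive afterwards, so they never encounter the light or radicals. They also sit on top, which means that mesh size neither confines them nor meaningfully limits their feeding. Passage-four cells are probably partly activated already, but both groups share that history.

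Poorer attachment to the 5% surface could leave sparse, unhealthy, rounded cells despite equal seeding, and stressed cells can accumulate lipid. Shape alone would therefore be weak evidence. Still, cells that remain attached through a week of feeding, with both droplets and low α-SMA, fit a quiescent-like state better, and there is no obvious source of toxicity peculiar to those discs.

Changing the concentration alters adhesive ligand density and degradability along with stiffness, and may alter final cell density through proliferation. That prevents me from crediting stiffness alone. It does not undermine the choice, because these effects come with the formulation I would actually be using.

I will choose 5% GelMA, made this way, as the formulation that leaves these cells less activated after seven days of surface culture. My one precaution is a live/dead stain alongside its first use, to confirm that the rounded cells are healthy. I am quite confident in the ranking, although it does not establish full quiescence or predict how encapsulated cells would behave.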